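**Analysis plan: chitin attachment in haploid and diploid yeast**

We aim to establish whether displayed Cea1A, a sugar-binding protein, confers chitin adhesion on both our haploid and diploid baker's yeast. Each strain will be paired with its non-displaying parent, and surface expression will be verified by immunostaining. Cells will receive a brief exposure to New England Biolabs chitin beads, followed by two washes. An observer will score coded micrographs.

The primary comparison will use beads partially digested with Trichoderma viride chitinases and rinsed free of sugars. Baker's yeast displaying Cea1A bind such beads efficiently but lack specific adhesion to untreated ones in brief assays, so untreated beads will serve only as a reference. Because digestion time still needs tuning, we will include 15, 60 and 240 minutes.

For each sample, we will divide attached cells by beads across ten fields, excluding cells held only in clumps, and subtract the parent's value. Our verdict for each strain will rest on the digested beads.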